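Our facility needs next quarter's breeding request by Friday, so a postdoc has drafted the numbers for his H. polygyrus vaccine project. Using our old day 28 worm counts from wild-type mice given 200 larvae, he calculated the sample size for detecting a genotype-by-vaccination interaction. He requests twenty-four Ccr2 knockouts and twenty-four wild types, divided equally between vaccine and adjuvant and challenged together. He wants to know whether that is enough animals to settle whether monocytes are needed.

The request is sized for a test he may be unable to run. Wild-type records hide the fact that adjuvant-only Ccr2 knockouts can succumb with gut haemorrhage 7–9 days after this dose, when larvae re-enter the lumen. Vaccinated knockouts survive and eliminate the parasite. Breeding spare controls would expose more animals to harm and might yield only a biased handful of survivors. He should rebuild the request in this order.

1. Reserve a few unvaccinated knockouts for a preliminary challenge, and make the remaining allocation conditional on it. The risk is poorly quantified and may depend on colony, microbiota and dose. Arrange humane endpoints, necropsies for bleeding, and staff to check weight, pallor, posture and faecal blood over days 6–10.

2. Size the late experiment for the burden difference between the two vaccinated groups. For a 95% confidence interval of half-width h worms, a starting estimate is n = 2 × (1.96 × s / h)² per group, where s is the standard deviation among vaccinated mice. Check this by simulation, since counts are skewed and knockouts may vary more. Include adjuvant-only wild types to validate the inoculum.

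3. If the preliminary challenge causes losses, assign adjuvant-only knockouts to days 5–6 and request matched comparators. These animals reveal establishment and recruitment, but are taken too soon to show expulsion. A smaller inoculum throughout would need its own pilot animals.

4. Allow time to confirm reduced monocytes in intestinal tissue and to look for living worms within the wall.

5. Revise the promised outputs. He can deliver survival with burdens, the difference with its interval, and protection as 1 − (vaccinated mean / wild-type control mean), labelled accordingly. Lost counts remain missing, never zero. The interaction is reportable only if four groups finish largely whole.

This allocation can establish whether clearance needs CCR2, although it cannot rule out other macrophages.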